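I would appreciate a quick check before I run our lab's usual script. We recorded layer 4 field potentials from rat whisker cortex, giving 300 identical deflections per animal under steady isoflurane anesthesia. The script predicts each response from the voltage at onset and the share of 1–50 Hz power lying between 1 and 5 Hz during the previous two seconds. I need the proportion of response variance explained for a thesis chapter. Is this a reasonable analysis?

Yes, run it as written. That narrow band becomes a problem in awake animals, where shifts between quiet and active behavior involve faster frequencies and the numerator should be tuned over a wide range. Your rats were under isoflurane throughout. The 1–5 Hz convention comes from anesthetized cortex, where slow fluctuations dominate, and there is no reason to assume a wider band would help. Train on 70% of the deflections, score the other 30%, and check that shuffling removes the prediction. State the band and anesthetic beside your result.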